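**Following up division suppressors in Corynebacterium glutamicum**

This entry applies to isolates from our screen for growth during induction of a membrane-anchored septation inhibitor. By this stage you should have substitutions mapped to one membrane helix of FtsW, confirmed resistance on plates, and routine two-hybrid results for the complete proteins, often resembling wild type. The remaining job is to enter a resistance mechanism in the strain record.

1. **Image the inhibitor before assigning a mechanism.** Unchanged full-length colour can conceal lost recruitment. Count the share of independently marked rings containing fluorescent inhibitor, using native-locus alleles so that wild-type FtsW cannot recruit it.

2. **Blot the fusion.** Cleavage or low abundance can mimic failed localization.

3. **Find a stable segment that localizes alone.** Use truncations and domain swaps. Keep harmless fragments, since targeting need not cause inhibition. If none localizes, skip step 4.

4. **Retest binding with that segment.** It can reveal defects the whole protein masks. Run both against wild-type and mutant FtsW by two-hybrid assay, then confirm by replicated native co-immunoprecipitation normalized to wild type.

5. **Verify specificity.** Localization should require FtsW but survive depletion of another complex member. Inhibitor interface substitutions should remove localization and arrest.

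6. **Measure uninduced cells.** Hyperactivation usually shortens them.

Record impaired recruitment when localization is lost, segment binding falls and length is normal. Investigate activation or tolerance if cells are short or recruitment persists. This procedure rests on limited evidence, so test every allele.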